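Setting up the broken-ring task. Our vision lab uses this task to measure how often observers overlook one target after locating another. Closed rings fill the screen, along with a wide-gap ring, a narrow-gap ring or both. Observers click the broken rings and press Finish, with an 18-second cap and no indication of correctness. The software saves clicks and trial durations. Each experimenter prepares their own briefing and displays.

1. Above all, never promise a target. Say, "Screens can have two broken rings, one or none." Observers assured of one persist until they get it, which improves single-target scores but does little for finding both. The calculated deficit then grows.

2. Enable Finish from the start, and preferably include some all-closed screens. A compulsory click is another promise, and empty screens make the briefing truthful.

3. Derive two singles from each pair by closing either gap, and schedule them in separate blocks. This holds layout constant.

4. Pilot for reluctance to give up. Compare durations of single-target misses and hits, scoring timeouts as 18 seconds. If misses run close to the cap, especially alongside clicks on closed rings, recheck the first two steps. Evidence on wording is limited, so do not skip this.

5. Score each observer as (wide-alone hit rate × narrow-alone hit rate) − both-found rate. The product predicts success if detections are independent.

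6. Publish the briefing and each rate. No wording is free of expectations, and readers need to see which term drives a difference.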